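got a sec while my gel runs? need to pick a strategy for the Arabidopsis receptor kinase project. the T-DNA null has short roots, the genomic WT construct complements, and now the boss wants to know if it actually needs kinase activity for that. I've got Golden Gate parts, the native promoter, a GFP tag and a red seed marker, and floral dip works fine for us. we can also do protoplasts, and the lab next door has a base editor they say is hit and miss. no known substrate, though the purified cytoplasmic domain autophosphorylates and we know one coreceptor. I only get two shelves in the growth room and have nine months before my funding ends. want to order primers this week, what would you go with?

I'd put kinase-dead versions of your complementing genomic construct into the null by floral dip, with the native promoter, C-terminal GFP and red seed marker. Protoplasts can't report root length, and an unreliable base editor is a poor bet with nine months left.

Order primers for two separate mutants: the ATP-binding lysine in subdomain II to glutamate, and the catalytic loop aspartate to asparagine. Avoid lysine to arginine, which can leave activity, and check that you create no new BsaI or BpiI sites. Both mutants alter the active site and could share a defect in conformation or partner binding, so add a different route: delete the kinase domain, keeping everything through the juxtamembrane region. If your kinase depends on activation loop phosphorylation, also try changing the conserved threonine there to alanine. Make the same substitutions in your cytoplasmic domain construct, and keep only those that abolish autophosphorylation.

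Sow nulls this week so they flower as the cloning finishes. Dip about ten plants per construct, including an identically tagged WT, since tags can compromise receptor kinases. If your proven construct was untagged, dip an untagged set as insurance.

You should have T1 seed by month three or four. Pick red seeds and measure roots of 30 to 50 per construct on vertical plates at about seven days, alongside wild type and the null. Each is an independent transformant, so that gives you an early answer. Grow on about 12 per construct in small pots to fit your shelves.

Around month six, choose three lines per construct that segregate 3:1 for red seed and have comparable protein levels and plasma membrane GFP. Do the final measurements in these T2s, with nonred siblings as built-in null controls. You needn't wait for homozygous T3s.

If all the variants accumulate and localise properly but fail to rescue, a need for kinase activity is likely, though unproven. If any verified inactive one rescues, even in low expressers, that argues activity is dispensable for root growth even if the others fail, and the coreceptor may supply it. Recheck a rescuing threonine mutant for residual activity, since its catalytic residues are intact. If the variants disagree, suspect a structural effect in those that fail and test coreceptor binding by co-IP in protoplasts.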